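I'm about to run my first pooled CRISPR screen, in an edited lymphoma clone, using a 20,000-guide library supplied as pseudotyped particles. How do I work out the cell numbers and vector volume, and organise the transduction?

Aim for 500 transduced cells per guide at about 30% transduction, so most carry a single guide. For 20,000 guides, that means 10 million transduced cells from about 35 million starting cells per replicate. I'd start with 40 million, in two or three independent replicates.

First check the envelope against your clone's edit, since losing an entry receptor can block transduction. VSV-G uses the LDL receptor family, while RD114 and BaEV rely on SLC1A5. Human SLC1A4, though also listed for BaEV, admits too little vector to count on, so an SLC1A5 knockout would need another envelope. Unless the library supplies Cas9, confirm its activity in the clone. Also run a kill curve, and check that the editing hasn't already used the library's selection marker.

Get the vector volume from a pilot in this exact clone, because the supplier's titre may be far off. Put 2 million cells per well in 12-well plates with 0, 2, 5, 15, 50 and 150 µl of vector and 4 to 8 µg/ml polybrene. Spin at 800 to 1,000 g for 90 minutes at 32°C, and dilute into fresh medium that evening or next morning. At 48 to 72 h, read fluorescence, or split with and without antibiotic and compare live counts once the untransduced controls have died. If transduction is poor, try RetroNectin and test the parental line alongside.

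Scale up by adding identical wells, using vector with the same thaw history. If 15 µl gives 30%, twenty wells need 300 µl per replicate. Pool each replicate's wells, recheck the transduction rate on a sample, and select from 48 h until the control is dead.

Freeze a baseline pellet after selection, then keep at least 10 million cells per arm at every passage and harvest. A dropout screen usually runs for 12 to 14 doublings. Carry that coverage into the PCR too, using about 66 µg of genomic DNA per sample for diploid cells, split across reactions. Freeze duplicate pellets so a failed extraction doesn't cost you the screen.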